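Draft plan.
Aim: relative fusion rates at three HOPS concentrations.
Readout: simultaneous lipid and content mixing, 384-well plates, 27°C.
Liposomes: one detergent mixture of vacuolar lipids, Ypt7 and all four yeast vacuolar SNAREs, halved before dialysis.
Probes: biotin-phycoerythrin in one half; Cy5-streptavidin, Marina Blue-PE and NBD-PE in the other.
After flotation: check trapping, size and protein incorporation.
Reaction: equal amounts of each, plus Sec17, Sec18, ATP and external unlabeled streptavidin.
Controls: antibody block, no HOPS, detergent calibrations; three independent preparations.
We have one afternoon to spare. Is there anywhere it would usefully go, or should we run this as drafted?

With all four SNAREs in one detergent mixture, both liposome populations will carry cis-SNARE complexes. Those would stall fusion if left assembled, but Sec17, Sec18 and ATP are there to take them apart, and HOPS with Ypt7 can then tether the membranes and promote pairing in trans. That arrangement resembles the native vacuole and suits a HOPS titration. Splitting the mixture before dialysis also gives the two halves matched starting compositions, while flotation and the incorporation checks will reveal whether they diverged afterwards.

Next I trace the probes. Marina Blue and NBD share a membrane, so fusion with the partner lacking them dilutes the pair and relieves quenching. Biotin-phycoerythrin and Cy5-streptavidin start in separate lumens and give energy transfer when they meet. Leakage could mimic that meeting, but the external unlabeled streptavidin captures escaped biotin-phycoerythrin. Hemifusion could mimic full fusion in the lipid channel, but the simultaneous content signal distinguishes them. Optical crosstalk seems a minor concern, since the lipid pair works at shorter wavelengths than the content pair and the probe amounts are the same at every HOPS concentration.

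Could a signal arise without the intended machinery? The antibody block tests dependence on its target, and the wells without HOPS establish the background rate. Differences in trapping or size could alter the amplitude between batches, but both are measured, detergent calibrations set the scale, and three independent preparations will show whether the relative rates hold.

The most tempting use of the afternoon is a pilot to locate the responsive HOPS range, since three concentrations could all fall on a plateau. Yet the aim is to compare rates at those concentrations, and similar rates would still be an answer. The first real plate would also reveal a plateau as quickly as a pilot, using the same materials.

I can't identify an extra experiment whose result would change this design or the interpretation of its comparison. I would run it as drafted and leave the afternoon free.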